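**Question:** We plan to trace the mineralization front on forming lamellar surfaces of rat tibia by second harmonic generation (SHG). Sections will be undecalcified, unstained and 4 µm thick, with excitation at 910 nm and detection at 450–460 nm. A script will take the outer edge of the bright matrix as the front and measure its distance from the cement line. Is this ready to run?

**Best answer:** Fluorescence bleed-through is the usual worry, but unstained sections and that narrow filter should keep it small. I am more concerned that you are locating one substance with a signal made by another. That works only where the two end together, and a growing material may lay down its scaffold well before filling it.

SHG comes from ordered collagen, which extends past the mineral into deep osteoid. You might hope that this layer, having few fibrils, would fall below threshold. In thin sections of sheep bone, however, it is brighter than mature bone, possibly because mineral attenuates the signal. The evidence is limited, but if rats are similar, your front will sit too far out by the width of that band, which in sheep is roughly 8 µm and variable.

Before running the script, take backscattered electron images of the very sections you image by SHG. Consecutive sections differ too much for so narrow a band. Register each pair on osteocyte lacunae, avoiding the outer edges, since osteoid can be invisible in backscatter. If you find a bright border with little or no mineral, label it provisionally as deep osteoid, and trace the front from the mineral map.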